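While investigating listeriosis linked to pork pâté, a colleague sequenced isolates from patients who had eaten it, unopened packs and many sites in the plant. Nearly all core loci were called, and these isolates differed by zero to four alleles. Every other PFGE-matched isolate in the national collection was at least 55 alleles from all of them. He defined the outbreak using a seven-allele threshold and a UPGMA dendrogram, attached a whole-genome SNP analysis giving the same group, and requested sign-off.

The nearest outside isolate is at least 55 alleles away, while the whole outbreak spans only four. That gap makes the routine analysis appropriate.

Thresholds and UPGMA become unreliable when a lineage has reached several producers and unrelated isolates lie about as close to outbreak members as those members lie to one another. UPGMA assumes equal evolutionary rates, so it can then attach a nearby outsider before a true member that has accumulated extra changes. Membership may depend on a handful of shared variants, and a rooted neighbor-joining tree is the better guide.

Nothing in this collection approaches that overlap. All the pâté-associated isolates will join one another long before any outsider joins them, and moving the threshold from seven to twenty would select exactly the same group. The plant was sampled broadly, and the nearly complete profiles give no reason to blame missing loci for the tight cluster.

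The usual whole-genome confirmation is already attached, and the food histories agree. Approve the report with its existing dendrogram, stating both the internal range and the distance to the nearest outsider.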